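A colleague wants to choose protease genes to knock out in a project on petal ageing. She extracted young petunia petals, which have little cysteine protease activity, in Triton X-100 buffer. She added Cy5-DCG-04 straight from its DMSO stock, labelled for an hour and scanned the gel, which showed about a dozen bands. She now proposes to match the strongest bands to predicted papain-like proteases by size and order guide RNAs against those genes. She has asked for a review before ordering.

A shortlist drawn from this gel could chase proteins that are not proteases and miss faint ones that are. Standard Cy5-DCG-04 is an ethyl ester, and when targets are scarce in a detergent extract, most of its bands can be nonspecific. An inhibitor control would expose that background but leave it covering the real signal.

She should repeat the labelling with the probe hydrolysed to its free acid. Just before use, she should combine 1 µl of 1 mM stock, 8 µl water and 1 µl of 100 mM NaOH and leave this in the dark for one hour, no longer. She can then add 0.5 µl to 50 µl of extract in 50 mM sodium acetate, pH 5.5, with 2 mM DTT, and label for an hour.

The evidence for this improvement is qualitative and comes from another organism, so her gel should carry both probe forms at equal protein loads, each with and without a 30-minute pretreatment with 10 µM E-64. Only competed bands deserve follow-up, and mass spectrometry should identify them before she orders guides.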